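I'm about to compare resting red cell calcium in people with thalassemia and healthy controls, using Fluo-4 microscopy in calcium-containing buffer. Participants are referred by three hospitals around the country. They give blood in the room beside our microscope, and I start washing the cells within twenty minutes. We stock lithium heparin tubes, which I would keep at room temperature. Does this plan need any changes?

A resting Fluo-4 signal depends on the condition of the red cells when they enter the assay buffer. After a day or more in warm heparin, they run short of fuel and leak calcium inward, which is why shipped blood is better kept in citrate-phosphate-dextrose-adenine at 4°C. Your cells are washed within twenty minutes of the draw, long before that depletion develops, and fresh cells give similar baselines in either anticoagulant.

Go ahead with your heparin tubes at room temperature. Fill them properly, mix gently, and wash and load the cells in buffer containing glucose and calcium. Use the same loading time, equilibration time and microscope settings for everyone, and interleave patients with controls across sessions. Summarize relative fluorescence for each donor, then compare the groups. You have no transport effect to allow for.

Experience with blood handling is mixed among laboratories, so check your own routine once by splitting a sample, processing half immediately and half at twenty minutes, and confirming that the readings agree.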